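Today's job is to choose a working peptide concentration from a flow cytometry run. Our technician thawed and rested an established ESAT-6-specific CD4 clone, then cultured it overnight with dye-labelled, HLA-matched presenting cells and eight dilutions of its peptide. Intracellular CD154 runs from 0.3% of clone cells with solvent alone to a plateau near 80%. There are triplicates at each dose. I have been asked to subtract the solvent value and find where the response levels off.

I will subtract the mean solvent frequency from each well and fit the dose response, just as requested. After confirming that the gate holds live CD4 cells and excludes the labelled presenting cells, I will fit a four-parameter logistic curve against log concentration, inspect the replicates, and choose the lowest tested dose on the plateau.

CD154 would worry me if I were using it alone to decide which people are sensitised to tuberculosis. In thawed blood cells stimulated overnight, rare specific cells can be swamped by non-specific expression, and a small positive difference can make an unsensitised donor look responsive. Reports on that are sparse and mixed, so I would test it on donors of known interferon-gamma release assay status, and call responders on a significant cytokine rise of at least threefold.

Here the cells are a clone whose specificity is already known, and the plateau dwarfs the background. Nobody's sensitisation is being inferred from a small remainder. Background-subtracted CD154 answers the question, and I can go straight to the fit.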